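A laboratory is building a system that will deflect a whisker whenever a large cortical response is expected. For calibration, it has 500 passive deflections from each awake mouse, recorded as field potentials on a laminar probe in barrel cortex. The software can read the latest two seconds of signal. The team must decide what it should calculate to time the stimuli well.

**1. Why might onset voltage and the usual ratio of 1–5 Hz to 1–50 Hz power make a needlessly weak trigger?**

That numerator was chosen for anesthetized brains. Quiet and active wakefulness differ up to roughly 20 Hz, so useful state information is probably being discarded. Neither extra channels nor a more elaborate classifier is likely to compensate.

**2. How should the team calibrate it?**

For each recording, they should set aside 30% of trials and use one channel near layer 4. They should compute power(a to b Hz)/power(1 to 50 Hz) for several a starting at 1 and for b from 5 to at least 40. Each ratio is paired with onset level to predict the response, and five-fold cross-validation within the training trials selects the band. All filtering must be causal.

**3. What performance should they plan for?**

They can expect to explain roughly a quarter of response variance, against under a fifth conventionally, so many triggered responses will still be small. They should confirm the advantage on the set-aside trials and retune if they shorten the two-second window.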